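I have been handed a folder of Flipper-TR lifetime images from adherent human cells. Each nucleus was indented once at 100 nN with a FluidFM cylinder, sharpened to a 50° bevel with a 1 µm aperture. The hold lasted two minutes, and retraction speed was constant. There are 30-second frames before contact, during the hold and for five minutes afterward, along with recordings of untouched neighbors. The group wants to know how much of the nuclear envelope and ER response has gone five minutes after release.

My instinct is to treat retraction as unloading and calculate the fraction recovered. Is there any reason not to?

There would be with a pyramidal tip. Withdrawing one after deep indentation appears to stress the cell again, pushing envelope and ER lifetimes above their indented values. Recovery measured from the end of the hold would then mix relaxation with a second stimulus. Pyramids also load the ER more widely and can hide cytoskeletal drug effects that cylinders reveal.

These cells, though, were indented with a sharpened cylinder. That shape concentrates the load near the contact site, and lifetime stays level or falls slightly when it comes out. The ordinary calculation is appropriate, so I will go ahead.

1. I will outline the envelope, ER and contact site separately, so that the strong local signal does not leak into the other averages.

2. I will fit the photon decays by two-exponential reconvolution, fixing the short component within each image and keeping the long lifetime.

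3. For each cell and region, I will subtract baseline from the last lifetime in contact to get the loading response.

4. I will subtract the five-minute lifetime from that same last contact value to get the amount recovered. Dividing by the loading response gives the fraction recovered. Where loading is barely above noise, as it may be in the ER, I will report only the difference in nanoseconds because the ratio would be unstable.

5. I will compare these changes with drift in the untouched neighbors, then summarize each region with a confidence interval, counting cells rather than frames.

If lifetime is still elevated at five minutes, I will report incomplete recovery. The write-up will describe the result as relaxation of the Flipper signal after unloading, with the usual note that the dye senses tension through lipid packing.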